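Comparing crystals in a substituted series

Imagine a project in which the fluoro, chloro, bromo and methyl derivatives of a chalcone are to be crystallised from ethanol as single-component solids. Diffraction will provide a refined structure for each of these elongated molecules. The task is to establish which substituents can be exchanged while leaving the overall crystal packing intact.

Software can match part of a packing and appear to match it all. XPac's 3-D similarity can rest on alternate molecules, and Mercury's usual 15-molecule cluster can fit within one double layer. Apply both programs, raising Mercury's cluster to 20 molecules, then to 30 if it remains inside that double layer. This is a workable procedure for such chalcones, although neither size is assured of always being enough. Inspect the results by eye. Call two derivatives isostructural when the 3-D XPac match accounts for all molecules and a complete overlay persists beyond the double layer.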